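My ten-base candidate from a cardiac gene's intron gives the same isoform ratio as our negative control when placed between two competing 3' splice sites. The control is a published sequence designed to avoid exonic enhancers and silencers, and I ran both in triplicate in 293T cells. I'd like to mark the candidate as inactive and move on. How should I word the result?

Write that it matches this control and its activity remains unresolved. Your control could contain an intronic element that suppresses the proximal site, so both inserts may be active.

Screen it and six to nine unrelated ten-base controls, including junctions, for conserved intronic and exonic motifs. Transfect them all in triplicate, because screening misses some active sequences. Measure distal / (distal + proximal), and set aside and report controls showing both a motif and its predicted shift. Then test your candidate against the others' average, and against the most suppressive of them.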